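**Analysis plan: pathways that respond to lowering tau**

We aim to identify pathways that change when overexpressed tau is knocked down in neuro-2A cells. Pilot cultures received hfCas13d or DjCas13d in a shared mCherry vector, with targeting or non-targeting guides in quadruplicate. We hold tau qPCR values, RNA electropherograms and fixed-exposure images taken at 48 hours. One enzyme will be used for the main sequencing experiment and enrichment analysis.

Collateral cleavage could masquerade as tau biology, so we will first select the enzyme by mCherry preservation. For each enzyme, we will divide background-corrected fluorescence in targeting wells by that in its own non-targeting wells. Given comparable knockdown, the ratio closest to one wins, with the difference assessed by the two-way ANOVA enzyme-by-guide interaction.

Ribosomal fragments will neither rank nor exclude candidates, because an ortholog can preserve rRNA while dysregulating far more genes than one that cuts it. Since the reporter has limited validation, triplicate RNA-seq will confirm our selection before pathways are interpreted.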